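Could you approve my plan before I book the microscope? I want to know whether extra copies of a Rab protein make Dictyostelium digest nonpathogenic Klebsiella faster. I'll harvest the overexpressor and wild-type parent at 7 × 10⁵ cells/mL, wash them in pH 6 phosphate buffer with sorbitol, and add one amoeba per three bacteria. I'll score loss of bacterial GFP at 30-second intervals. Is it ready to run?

Ask how much time your control leaves available to be saved. A process that is nearly over as soon as it begins can lengthen enormously but can hardly shorten, so such a comparison is good at finding harm and poor at finding benefit.

Your parent cells, harvested that sparse, will finish each bacterium in 3–5 minutes. A real contribution from the Rab might save only a frame or two, and you could abandon it as inactive.

I would therefore change the harvest before booking. Cells grown to 2–5 × 10⁶/mL destroy Klebsiella roughly three to six times more slowly, with a half-life near 17 minutes, yet show no obvious loss of ingestion. Nobody has established why, so calibrate with your parent alone at 0.7, 2, 3.5 and 5 × 10⁶/mL. Take the lowest density that gives a median of 15–20 minutes in normally moving, feeding cells. Then bring both lines to that density, matching them closely, and include the parent every time to confirm that it stays slow.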